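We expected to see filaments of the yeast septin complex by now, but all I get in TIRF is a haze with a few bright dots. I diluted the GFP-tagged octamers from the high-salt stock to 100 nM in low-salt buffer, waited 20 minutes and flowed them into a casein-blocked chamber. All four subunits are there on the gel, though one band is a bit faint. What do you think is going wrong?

I suspect the filaments aren't staying near the glass. Casein gives them nothing to bind, so you see a haze of diffusing protein and a few stuck aggregates. Flow the same mix onto clean, unblocked or polylysine-coated glass. If filaments appear, assembly is fine.

- To hold them in view, add 0.1 to 0.2% methylcellulose, or use a supported bilayer with about 25% PI or 5% PI(4,5)P2, which also promotes assembly.
- If none appear, check the final salt, including carryover from the stock. Aim for 50 mM KCl and try 300 to 500 nM octamer for an hour. Using only 10 to 20% tagged complex, if you have untagged, cuts the haze.
- If that fails, the faint band matters, especially if it is Cdc11, which forms the end-to-end contacts. Cdc10 is the smallest and normally stains more weakly, so divide band intensities by molecular weight before judging. If a subunit really is short, repurify by ion exchange and gel filtration, keeping only stoichiometric fractions.

For a check independent of the surface, spin low-salt and high-salt samples at 100,000 g for 20 to 30 minutes. Only the low-salt one should pellet substantially. Giving the stock the same spin before use should also remove most of the bright dots.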